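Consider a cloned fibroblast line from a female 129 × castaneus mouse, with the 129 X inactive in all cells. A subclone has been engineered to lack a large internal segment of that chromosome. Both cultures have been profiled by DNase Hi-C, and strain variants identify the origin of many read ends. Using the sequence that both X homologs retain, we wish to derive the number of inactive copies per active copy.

Hi-C counts reflect copies multiplied by contacts recovered per copy. After correcting mapping bias, the observed inactive/active ratio is therefore R × b, where R is the copy ratio and b is relative recovery. Within-chromosome pairs push b above 1. Dividing by a balanced parent leaves R × b(subclone)/b(parent), which stays inflated if editing raises b. For between-chromosome pairs, b appears close to 1. Count only those, excluding X–X pairs and genotyping each end independently:

R ≈ (129/castaneus ends on X) / (129/castaneus ends on pooled balanced autosomes).

Support for b ≈ 1 is limited, so check against genomic DNA.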